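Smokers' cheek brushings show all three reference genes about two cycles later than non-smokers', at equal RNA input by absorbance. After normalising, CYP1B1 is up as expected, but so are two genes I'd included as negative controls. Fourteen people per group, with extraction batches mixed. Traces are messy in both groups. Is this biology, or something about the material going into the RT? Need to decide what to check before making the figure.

Most likely it's the material, so hold the figure. A two-cycle reference shift inflates anything that doesn't shift with it about fourfold, which could explain your controls and part of the CYP1B1 increase.

1. Smokers' samples may contain less intact human RNA per nanogram, since absorbance also counts bacterial RNA, bacterial DNA and degraded RNA. Look for bacterial rRNA peaks, and compare bacterial 16S with human 18S by RT-qPCR. Short, similarly sized amplicons, around 70 to 100 bp, reduce degradation bias. Run 16S without RT too, beside a water control, since human assays miss bacterial DNA. If it's abundant, try vortexing in lysis buffer with 0.5 and 1.0 mm ceramic beads before a gDNA eliminator column, which removes only released DNA. That's a sputum method, so test it on split brushings first.
2. Genomic DNA or background may be holding the control Cts steady, because simply having less human RNA should delay every gene. Check melts and no-RT wells, then use intron-spanning assays or repeat DNase once if needed, as further rounds can degrade RNA.
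3. Inhibitors may be carrying over. An exogenous RNA spiked into the RT will come up late if so, and cleanup or lower input should help.

First, plot raw Cts by group. If the controls are unchanged while the references move, suspect the normalisation. Then run the no-RT, spike and 16S/18S checks on four samples per group.

If those are clean, compare a 3′ and a 5′ assay on one reference for degradation, and check epithelial and leukocyte markers such as KRT13 and PTPRC for different cell mixtures. Report CYP1B1 once the controls are flat with validated references, or show it alongside them with that caveat.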